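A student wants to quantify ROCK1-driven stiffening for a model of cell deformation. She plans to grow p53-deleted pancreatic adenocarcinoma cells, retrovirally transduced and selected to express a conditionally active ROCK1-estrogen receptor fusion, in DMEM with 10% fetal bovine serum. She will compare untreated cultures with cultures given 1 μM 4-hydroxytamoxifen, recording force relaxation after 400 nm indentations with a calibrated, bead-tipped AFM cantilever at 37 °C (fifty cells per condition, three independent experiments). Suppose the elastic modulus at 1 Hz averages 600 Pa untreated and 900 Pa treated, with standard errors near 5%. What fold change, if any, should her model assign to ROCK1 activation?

Before treatment, the cell carries a kinase held largely inactive by its estrogen receptor domain. It is bathed in serum estrogens and probably phenol red, which could in principle activate the fusion early and shrink the contrast. However, tamoxifen-inducible fusions normally use a mutant receptor domain that responds poorly to estrogens, and 10% serum supplies only picomolar estradiol. The untreated cell is therefore a reasonable baseline.

Once 4-hydroxytamoxifen arrives, it enters within minutes and releases the kinase. Over the following minutes to hours, myosin light chain phosphorylation rises, actin is stabilized and cortical tension increases. The ligand binds tightly and the response reverses slowly, so a short transfer to the warm AFM stage should leave the cell activated, particularly if the drug remains in the measuring medium.

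The cell also experiences the drug itself, which could affect mechanics through membranes, protein kinase C or endogenous estrogen signalling. To explain the result, those effects would have to add 300 Pa, and to move the estimate beyond its uncertainty they would need to change stiffness by roughly 15%. Membrane and protein kinase C effects generally require several micromolar or more, while serum binding keeps the free concentration below the nominal 1 μM. Receptor-mediated effects are possible at this dose, but there is little reason to expect them to rival direct activation of a principal driver of contractility. Treating parental or kinase-dead cells would confirm this, with little change the likely outcome.

The model should assign a 1.5-fold increase, from 900/600. Two independent 5% errors combine to about 7%, giving a standard error near 0.1 and a rough 95% interval of 1.3 to 1.7. This factor applies to the elastic modulus at 1 Hz, at this indentation depth and level of ROCK1 induction.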